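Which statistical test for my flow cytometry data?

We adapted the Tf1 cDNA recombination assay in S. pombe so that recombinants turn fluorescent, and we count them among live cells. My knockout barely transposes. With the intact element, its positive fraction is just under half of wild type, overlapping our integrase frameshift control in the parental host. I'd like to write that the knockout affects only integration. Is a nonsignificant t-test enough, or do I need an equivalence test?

Neither test would support that sentence, because the frameshift is the wrong reference. It lacks integrase protein, which increases cDNA recombination independently of catalysis. Your knockout has an intact integrase gene, so if only integration failed, it should outscore the frameshift. Counting by fluorescence doesn't change that.

Build several active-site substitutions into your fluorescent reporter and verify normal integrase levels with no integration. Run them in the parental host alongside your existing samples, using identical gates. Normalize the live-cell positive fractions to wild type, average the substitutions to get B, and report your knockout's value divided by B, with an interval from independent cultures.

For Tf1, expect B around two-thirds, although that comes from few alleles and needs measuring with your reporter. If it holds, your knockout is about 30% below expectation. That points to trouble with expression, reverse transcription, nuclear import or recombination itself, so quantify Gag, integrase and mature cDNA next. Since transposition is nearly gone, integration could be defective as well, but you cannot write "only."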